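To learn what microglia do, researchers remove them, using mice in which cells expressing Tmem119 and Cx3cr1 can be killed by an injection. But certain lung macrophages express both genes and die at even lower doses. An effect attributed to the brain might therefore begin in the lung.

Worm geneticists do the reverse, restoring a gene to one cell. Their excretory cell promoter pgp-12 also operates in other embryonic tissues, so a successful rescue could originate there. In both cases, the intended cell gets credit for everything the tool touches.

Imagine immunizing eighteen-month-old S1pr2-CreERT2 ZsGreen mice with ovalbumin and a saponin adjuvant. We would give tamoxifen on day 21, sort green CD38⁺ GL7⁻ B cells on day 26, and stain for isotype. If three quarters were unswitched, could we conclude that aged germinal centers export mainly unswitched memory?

That inference equates a driver's reach with a single population, although any others it reaches contribute their own traits. Our equivalent of the lung macrophage or embryonic tissue is the activated B cell that becomes memory directly. Such cells are almost all unswitched, so they would make germinal centers seem to export less switched memory than they do.

After protein in alum, they can form half of S1pr2-labeled memory, even with tamoxifen this late. The evidence across labs is mixed, and in our aged animals we can only suspect it. Gating out unswitched cells would erase the very subset in question, and antigen bait could worsen contamination. Use mice also carrying Vav-tTA and tetO-H2B-mCherry, starting six days of doxycycline on day 18 so that division dilutes mCherry. Confirm that germinal center cells are dim and follicular cells bright, then measure switching within dim green memory.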